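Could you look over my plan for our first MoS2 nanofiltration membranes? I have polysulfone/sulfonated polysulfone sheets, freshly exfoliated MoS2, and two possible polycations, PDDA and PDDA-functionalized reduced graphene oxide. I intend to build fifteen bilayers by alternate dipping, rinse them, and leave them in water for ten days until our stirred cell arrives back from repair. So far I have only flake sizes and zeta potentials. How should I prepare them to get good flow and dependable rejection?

Give the finished membranes 10 minutes in a 60 °C oven before you store them in water. Staying wet protects the pores and limits restacking, but charge attraction alone may not hold a fresh coating, and part of it can float away. A short drying step probably helps by drawing the film closer to the support.

1. Choose the functionalized graphene oxide, with flakes about the size of your MoS2. Free PDDA seems to leave aggregates that restack when dried, as well as loose regions that swell in salt.
2. Make both baths 0.5 g/L at pH 7. Beginning with the polycation, dip for about 15 minutes per layer, and rinse after every dip.
3. Stop at nine bilayers. Fifteen is too many, because delamination sets in beyond roughly twelve.
4. Follow the last rinse with the timed oven step, and then immerse the membranes. Do not wait for them to dry through, since a dehydrated support loses its permeability. Budget for about a fifth less flow, mostly due to the support, or roughly twice that loss with free PDDA.
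5. Prepare spare coated and bare coupons, each with and without heating. Soak them, and examine the coated ones for bald areas and loose brown film.
6. When the cell returns, determine volume/(area × time × pressure) for all four kinds. If heating lowers this permeability more for coated coupons than for bare ones, the excess suggests restacking.
7. Measure steady-state polyethylene glycol rejection before and after storage, borrowing a cell or delaying the batch to get the first reading. A damaged coating can give excellent flow. If rejection drops or the color fades, look for peeling before suspecting oxidation.

The adhesion benefit rests on visual evidence from one support type and one drying condition. Let your coupons guide you to the gentlest treatment that keeps the film attached.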